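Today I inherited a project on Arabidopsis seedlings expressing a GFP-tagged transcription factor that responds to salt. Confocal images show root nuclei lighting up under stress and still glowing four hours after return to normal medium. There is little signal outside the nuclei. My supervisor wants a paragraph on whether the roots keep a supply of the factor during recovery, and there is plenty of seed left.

What I have so far is evidence that GFP remains. It is a tough protein and can keep fluorescing after its partner has been digested, so the supply might be shrinking behind an unchanged picture.

Does the faint cytoplasm rescue the argument? Free GFP normally passes through plant nuclear pores, so I should not assume the retention suspected in Trichoderma. But signal spread thinly around a vacuole is easy to miss, and larger fragments might stay nuclear. I need to see the sizes of the tagged molecules.

First I will check that both tag orientations were tested for rescue of the null mutant. Then I will repeat the recovery, imaging at 0, 1, 2 and 4 hours and immediately freezing roots from the same plates. I will grind them cold with protease inhibitors and run an anti-GFP Western blot, about 20 µg per lane, keeping everything from the fusion down through 27 kDa.

Wild-type roots will identify nonspecific bands. A very small load from a GFP-only line will mark the free tag, and imaging that line will show how it distributes. A stable fusion processed alongside will warn me if my extraction is chewing up proteins.

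I want two numbers from unsaturated bands: full-length signal normalized to loading, and full-length signal over the sum of GFP-specific bands. If the second stays high, I can reasonably use the images. If it falls, the first becomes my abundance measure, and I will need blots of isolated nuclei for a nuclear amount.

I will compare target transcripts too. For turnover, I can try cycloheximide from about 50 µM and see whether the band vanishes faster than the glow. The earliest stress images may read low, given roughly 30 minutes for GFP maturation.

This fusion may prove perfectly stable. For now, my paragraph will say that nuclear fluorescence lasted four hours, while the amount of intact factor is unknown and could have dropped.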